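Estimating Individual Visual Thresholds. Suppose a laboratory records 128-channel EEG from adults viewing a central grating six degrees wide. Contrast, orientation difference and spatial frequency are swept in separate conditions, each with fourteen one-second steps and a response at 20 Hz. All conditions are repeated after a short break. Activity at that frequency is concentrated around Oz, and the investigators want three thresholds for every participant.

Use a small occipital cluster, including Oz itself, as the reference for these recordings. Neighboring posterior electrodes share much of their background activity, whereas the evoked response falls away quickly from its peak. Local subtraction can therefore remove a larger fraction of noise than of signal. The conventional whole-head average retains more amplitude, but leaves posterior background largely intact and may introduce distant muscle artifacts.

Begin by repairing defective channels, since each has considerable influence on a small reference. Inspect an average-referenced map to verify that the peak is compact. Then calculate, for every channel,

V′ = V − (Oz + O1 + O2 + POz + Iz)/5.

At Oz this equals four fifths of the difference between Oz and its neighbors' mean. It approximates a Laplacian, and its scale has no effect on z.

Average the trials of each step in the time domain and obtain the Fourier amplitude A at 20 Hz. Take six noise bins on either side, omitting 19 and 21 Hz. Their mean m and standard deviation s give z = (A − m)/s.

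Within each participant and condition, choose the electrode whose mean z is greatest over the seven most visible steps. The five reference waveforms must never be averaged, as their sum is zero. Reading from strong stimuli to weak, assign the threshold to the last nonsignificant step for which at least three of the preceding four exceed 2.33.

Finally, repeat the analysis with the whole-head reference. For each stimulus type, compare z-scores, failed estimates and between-repetition ICC(3,1), resampling participants to obtain bootstrap intervals on the differences.

Evidence for improved reliability is narrow, covering contrast and orientation within a session. It should not be assumed for spatial frequency or across days. Broad or lateralized responses and largely independent electrode noise may remove the benefit, and any perceptual interpretation requires behavioral validation.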